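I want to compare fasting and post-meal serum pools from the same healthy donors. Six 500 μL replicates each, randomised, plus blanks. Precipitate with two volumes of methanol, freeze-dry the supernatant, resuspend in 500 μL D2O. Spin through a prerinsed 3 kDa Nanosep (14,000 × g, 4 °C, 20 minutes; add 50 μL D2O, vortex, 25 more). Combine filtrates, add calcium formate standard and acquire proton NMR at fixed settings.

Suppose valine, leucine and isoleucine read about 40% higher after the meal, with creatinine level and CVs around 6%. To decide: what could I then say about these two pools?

Methanol precipitates most serum protein, and the 3 kDa filter removes remaining macromolecules that would put broad signals under the metabolite peaks. Valine, leucine and isoleucine are small, soluble and non-volatile, so they survive freeze-drying and pass through the membrane. Their methyl signals near 0.9–1.05 ppm scale with concentration, and at fixed settings any incomplete relaxation affects both pools about equally.

The formate goes in last, so it cannot correct for preparation losses. Could unequal recovery explain the difference, perhaps because fattier post-meal serum slows the filter? Most lipoprotein has already gone with the methanol pellet, and poorer filtration would lower the post-meal readings. A difference in recovered volume or in the formate reference would also shift creatinine along with the amino acids. Creatinine is level, and nothing in this preparation should selectively remove nearly 30% of three amino acids from the fasting pool alone. Recovery is therefore not a credible explanation.

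With CVs around 6% and six replicates per pool, each mean has a standard error of roughly 2.5%, and their ratio about 3.5%. A 40% rise is far beyond that scatter, with a rough 95% interval of 30–50%. These replicates measure preparation and instrument precision, so the interval applies to the pools and does not describe variation among donors.

I could say that the post-meal pool contains about 1.4 times the fasting concentration of each of the three branched-chain amino acids. That fits absorption of a protein-containing meal, since these amino acids largely escape first-pass metabolism in the liver and rise together in peripheral blood. I would report it as a real difference between the two pools, giving each ratio and interval alongside the unchanged creatinine.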